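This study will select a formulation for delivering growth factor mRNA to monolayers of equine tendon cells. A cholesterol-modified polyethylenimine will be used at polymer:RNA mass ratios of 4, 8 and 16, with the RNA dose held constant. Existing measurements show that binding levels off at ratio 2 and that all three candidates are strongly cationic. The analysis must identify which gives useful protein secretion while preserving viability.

Diameter will be analyzed before any formulation is ranked. Choosing the least polymer or the greatest secretion could select an aggregated preparation, because lipid-modified polycations can clump at low ratios even with nearly all RNA bound and a zeta potential above +40 mV. Such clumps probably settle onto cells, increasing expression and toxicity together.

Each ratio will be sized by dynamic light scattering at the end of complexation and after dilution in medium. Preparations near or above one micron will be flagged regardless of charge or polydispersity index.

Each flagged ratio will be remade at pH 5.4 with identical polymer and RNA amounts, then tested beside its original, with buffer-only and polymer-only controls. Smaller particles together with recovered viability will implicate aggregation, without proving settling or excluding other effects of pH.

Secretion will then decide among dispersed preparations with at least 80% viability. Raising the ratio will be preferred to acidic mixing, which can weaken delivery. Because supporting evidence is limited and concerns other cells, free-polymer toxicity will still be assessed at each ratio.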